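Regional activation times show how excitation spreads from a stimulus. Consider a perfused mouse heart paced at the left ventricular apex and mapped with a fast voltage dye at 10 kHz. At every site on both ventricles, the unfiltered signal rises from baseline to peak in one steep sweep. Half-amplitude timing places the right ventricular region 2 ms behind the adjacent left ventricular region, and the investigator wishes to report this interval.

The interval can be reported as measured. Half-amplitude timing becomes misleading when right ventricular upstrokes rise quickly and then climb slowly, probably because septal fluorescence passes through the thin wall. That shape can create a false lag of about 2 ms and calls for timing by the derivative peak. Here the recording is fast enough to reveal a second phase, and every upstroke has only one. Average the half-amplitude times within each region, subtract the left mean from the right, and report the delay with its variation across beats.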